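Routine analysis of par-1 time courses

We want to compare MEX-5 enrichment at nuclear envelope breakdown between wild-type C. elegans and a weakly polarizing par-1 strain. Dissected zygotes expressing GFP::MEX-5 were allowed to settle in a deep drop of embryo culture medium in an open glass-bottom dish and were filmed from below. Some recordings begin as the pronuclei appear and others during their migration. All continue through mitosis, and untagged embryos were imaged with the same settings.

1. Confirm the mount. Weak par-1 mutants can vary when compressed before pronuclear migration, but these embryos lay in an open dish with nothing pressing on them.
2. Include healthy zygotes regardless of starting stage. Dropping the young ones would only waste data.
3. Take each midplane frame at envelope breakdown, so that gradients are compared at one stage.
4. Compute (A − B)/(P − B) from the fixed anterior and posterior window means, A and P. Subtracting the untagged signal, B, stops background from flattening the ratio.
5. Compare the strains as usual.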